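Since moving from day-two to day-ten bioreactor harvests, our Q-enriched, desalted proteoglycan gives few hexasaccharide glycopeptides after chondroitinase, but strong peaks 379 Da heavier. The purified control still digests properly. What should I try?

Try a nuclease treatment before the Q column. The extra 379 Da matches one unsulfated chondroitin disaccharide, so digestion is stopping at the octasaccharide. Your control shows the enzyme works, and my best bet is inhibition by DNA and RNA from cells dying in the older culture. Both enrich on Q and survive desalting.

Treat the harvest with Benzonase at about 25 to 50 U/mL with 2 mM magnesium, near pH 8, for one to two hours at 37 °C. Wash the column with around 0.3 M NaCl to remove small fragments, checking that your product stays bound. Existing desalted material can be treated, repurified and digested again.

The next possibility is simply too much substrate, since day ten brings more product, host proteoglycans and hyaluronan. Dose chondroitinase by glycosaminoglycan content, or try five times more overnight in Tris with 50 mM sodium acetate at pH 8, adding a fresh portion partway through. Less likely, the chains themselves have changed, as poorly sulfated chondroitin is digested more slowly by ABC.

To separate these in one experiment, digest day-ten aliquots as usual, after nuclease and cleanup, and with extra enzyme. Alongside, spike your control into day-ten material, using enough to see its hexasaccharide above the background. If the control stalls too, something in the preparation is interfering. Rescue by nuclease points to nucleic acids, while rescue only by extra enzyme suggests overload. If the spiked control digests normally, suspect the chains. A strong 260 nm absorbance relative to day two is a useful five-minute clue beforehand.

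If the octasaccharide persists, follow with chondroitinase AC II, which can trim to the linkage tetrasaccharide, and add 614.169 Da to your search. Meanwhile, search your existing data with the octasaccharide (1372.392 Da) and its sulfated forms. Those spectra can still identify the attachment peptides, although hexasaccharide intensities alone would give a misleading comparison between harvests.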